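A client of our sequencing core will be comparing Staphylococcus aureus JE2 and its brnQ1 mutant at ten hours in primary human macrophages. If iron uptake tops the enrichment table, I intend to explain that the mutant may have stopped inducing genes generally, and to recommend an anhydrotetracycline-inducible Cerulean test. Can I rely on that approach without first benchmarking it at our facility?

Yes. It works for this very strain, host cell and time point, and the client's run carries its own controls. It also reveals something your tables cannot, since ribosomal and stringent-response transcripts remain like wild type after this mutant has lost the ability to induce genes.

Have the client confirm that both reporter strains fluoresce when induced in culture. Separate infected wells then receive vehicle or 300 ng/mL anhydrotetracycline from hours one to three or ten to twelve. After fixation and permeabilization, a 20-minute stain with 1 µg/mL BODIPY FL vancomycin marks every bacterium. They should score the Cerulean-positive share in at least ten fields per sample, against vehicle and wild type from the same window. Tell them that about nine in ten wild-type cells normally stay dark. No wild-type response, or no mutant response in either window, means the run needs troubleshooting.

Send the protocol with the enrichment report, and advise that if only the mutant loses its early response, the iron result should be read as part of a general induction defect.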